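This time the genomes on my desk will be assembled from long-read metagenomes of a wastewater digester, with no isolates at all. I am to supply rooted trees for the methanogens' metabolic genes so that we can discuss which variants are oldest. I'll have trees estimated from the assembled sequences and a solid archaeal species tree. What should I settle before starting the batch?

I need to settle how much transfer each family has seen. For quiet families I'll use parsimonious reconciliation, pricing loss, duplication and transfer at 1/2/5. The stock 1/2/3 roots simulated prokaryotic families less accurately, even transfer-rich ones, so frequent swapping earns no discount. Reconciliation's edge is a simulation result, not established for real assemblies like mine. And heavy transfer sends its roots toward the tips despite the higher price. My trees being estimates, anything with moderate or heavy transfer goes to minimal ancestor deviation, which finds the most clocklike root from branch lengths.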